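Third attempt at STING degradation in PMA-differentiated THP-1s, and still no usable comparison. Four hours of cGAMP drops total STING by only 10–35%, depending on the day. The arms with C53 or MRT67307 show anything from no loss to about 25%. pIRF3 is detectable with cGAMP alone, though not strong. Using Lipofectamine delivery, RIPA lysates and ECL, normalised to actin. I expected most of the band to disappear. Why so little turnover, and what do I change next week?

Most likely, too little cGAMP is reaching the cytosol. Lipofectamine delivers it unevenly, and a minority of responding cells would explain both the weak pIRF3 and the small, variable loss. Four hours is also early, so the inhibitor arms can't tell you much yet.

1. Test delivery first, without inhibitors. Compare your current transfection with 1 µM diABZI, which needs no carrier, alongside vehicle and lipid-only controls. If only diABZI clears STING, delivery is the problem. If you need cGAMP, try about 100 µM directly in the medium, or 1 to 5 µM for ten minutes in permeabilisation buffer with 10 µg/mL digitonin.

2. Extend the time course in that same pilot. Collect at 0, 2, 4, 8 and 16 hours, judging pIRF3 at two hours. Choose the earliest point with at least 60% loss and healthy cells, since STING activation can kill THP-1s.

3. Standardise differentiation, which may explain some daily variation. Use a fixed seeding density, 25 to 50 ng/mL PMA for 24 hours, and then 48 hours of rest.

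4. Check that the blot is linear, because saturated ECL hides real losses. Load 100%, 50% and 25% of your untreated lysate, and normalise to total protein. Include the slower phosphorylated STING band when quantifying.

Once the loss is reproducible, bring back about 2 µM MRT67307, added an hour beforehand, or 10 µM C53, added once STING reaches the Golgi. Earlier C53 can trap STING before the Golgi, so reduced turnover needn't reflect channel block. This may not hold in THP-1s, so check trafficking and timing by staining STING and GM130. Run each inhibitor alone as its own baseline, particularly because C53 is itself a STING agonist. Confirm that MRT67307 suppresses pIRF3, and bear in mind that it also inhibits ULK1 and ULK2. Add 100 nM bafilomycin A1 as a positive control for blocked degradation.

If diABZI gives strong pIRF3 but STING still persists, new synthesis may be masking turnover. I'd then run a six-hour chase with about 25 µg/mL cycloheximide, with and without agonist.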